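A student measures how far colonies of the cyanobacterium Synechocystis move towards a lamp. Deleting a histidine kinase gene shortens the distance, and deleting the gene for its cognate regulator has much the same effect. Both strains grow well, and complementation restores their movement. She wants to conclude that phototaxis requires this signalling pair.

**What else could explain the matching defects?**

Each mutant keeps an unpartnered protein, whose stray activity could hinder movement. Cells lacking both might move normally.

**Why does complementation leave this unresolved?**

It restores the missing function and the partnership simultaneously, so both explanations predict rescue.

**Which experiment should decide her conclusion?**

She should delete both genes and assay that strain beside the singles and wild type. A defect rescued by both genes supports a requirement. Normal movement, with a confidence interval excluding a meaningful defect, makes the pair dispensable under these conditions.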